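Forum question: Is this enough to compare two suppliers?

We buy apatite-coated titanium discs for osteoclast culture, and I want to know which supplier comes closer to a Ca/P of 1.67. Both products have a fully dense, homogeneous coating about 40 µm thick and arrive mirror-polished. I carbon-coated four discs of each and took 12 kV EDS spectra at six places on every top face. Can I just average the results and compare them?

Best answer: Yes, you can. Measuring from the top causes trouble when a coating is rough or changes composition within the beam's reach, as is common after anodizing. Then Ca/P can come out too high, and a polished cross-section is worth the effort. Your coatings are already polished, and their 40 µm of homogeneous material far exceeds the micrometer or so that you sampled. Divide average calcium by average phosphorus, in atomic percent, for each disc. Then compare the suppliers using the mean and spread of their four discs.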